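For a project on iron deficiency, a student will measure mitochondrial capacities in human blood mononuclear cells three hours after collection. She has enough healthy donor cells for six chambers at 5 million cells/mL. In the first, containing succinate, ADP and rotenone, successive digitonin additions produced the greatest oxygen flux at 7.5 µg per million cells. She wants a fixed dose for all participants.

Healthy mononuclear cells given saturating complex I and II substrates respire about equally with ADP (P) and with optimally titrated FCCP (E). Only ADP needs permeabilization to enter, so underdosing makes E/P exceed 1. Overdosing inhibits E first, making E/P less than 1, and then lowers both rates. It follows that the right dose gives E ≈ P with both high. Her titration cannot locate it, being biphasic with a peak beyond that dose. She should therefore measure P and then E in the remaining chambers at 2, 3, 4, 5 and 6 µg per million, subtract residual respiration, and choose by this criterion.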